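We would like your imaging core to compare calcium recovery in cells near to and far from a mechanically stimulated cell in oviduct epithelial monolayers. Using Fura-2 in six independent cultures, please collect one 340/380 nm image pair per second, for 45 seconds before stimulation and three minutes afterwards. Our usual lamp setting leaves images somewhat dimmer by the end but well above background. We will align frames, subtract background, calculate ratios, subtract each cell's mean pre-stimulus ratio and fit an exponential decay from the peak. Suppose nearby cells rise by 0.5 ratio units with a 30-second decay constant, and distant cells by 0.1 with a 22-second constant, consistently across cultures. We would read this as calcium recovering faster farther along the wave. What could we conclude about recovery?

I am comparing decays whose amplitudes differ fivefold, so I need to know how small an error could separate them. Thirty seconds after the peak, a 0.1 response has 0.037 left if its decay constant is 30 seconds, and 0.026 if it is 22. The whole effect is therefore about 0.01 ratio units.

Sampling once per second is ample, three minutes covers six decay constants, and alignment deals with movement. Random noise should not favour the same direction across six cultures, but a systematic error would.

The images dim, and I cannot assume that the ratio cancels this. It cancels equal fractional losses at both wavelengths, but Fura-2 bleaching can leave fluorescent products that respond differently to calcium, shifting the ratio even well above background. Subtracting the pre-stimulus mean removes an offset and leaves any drift.

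Suppose the ratio slips by 0.01 over the first minute or so. That is 10% of the distant response but only 2% of the nearby one, enough to shorten the distant fit by several seconds while barely moving the other. Identical kinetics could then look much like the proposed result, in every culture, since all share the lamp setting. I don't know the drift's size or sign, and 45 seconds of baseline is a weak basis for extrapolating so small a change over three minutes.

Dye saturation could also prolong the larger response, although I would need calibration to judge how much.

So far I could conclude only that the distant ratio signals have shorter fitted decays. I would add unstimulated recordings from each culture with identical illumination and duration, subtract their time course and refit. If the gap survives, I would convert the ratios to calcium with a calibration before claiming faster recovery farther along the wave.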